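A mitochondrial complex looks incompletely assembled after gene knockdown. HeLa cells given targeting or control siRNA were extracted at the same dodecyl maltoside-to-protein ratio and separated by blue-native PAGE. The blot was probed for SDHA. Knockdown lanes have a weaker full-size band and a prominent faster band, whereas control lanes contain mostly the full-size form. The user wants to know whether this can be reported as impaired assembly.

Keep the blue-native method and treat the pattern as evidence of impaired assembly, subject to routine confirmation. A faster band warrants a change of gel system when the target is ATP synthase, whose F1 head can be dislodged by Coomassie. High-resolution clear-native PAGE is then the right assay. SDHA belongs to Complex II, however, so detached F1 cannot account for this signal, and blue-native blots serve this complex well.

1. Verify the knockdown, and repeat it with an independent siRNA.
2. Load equal protein, keeping the extraction ratio unchanged and the dye front within the gel.
3. Probe a duplicate blot for SDHB. The mature complex should contain both subunits, while an early SDHA species should lack SDHB.
4. On an unsaturated image, express full-size SDHA as a proportion of all SDHA in the lane.
5. Compare this proportion across independent transfections, checking loading against an unaffected complex.

If both siRNAs consistently reduce the proportion, report a semi-quantitative decrease in assembled Complex II.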